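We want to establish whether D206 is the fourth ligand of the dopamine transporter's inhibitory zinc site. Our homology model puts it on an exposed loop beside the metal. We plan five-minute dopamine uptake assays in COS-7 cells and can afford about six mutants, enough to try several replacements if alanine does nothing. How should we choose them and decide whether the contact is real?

Think about what trying several replacements would mean. You would move from taking a chemical group away to putting a new one in, and those ask different questions. Removal tests whether the original was needed. A newcomer brings properties of its own, so it can disturb a process in which the original had no part.

At position 206, lysine could act on zinc from a distance, and cysteine could create a contact. Alanine can leave the IC50 near 1 µM while both of these raise it severalfold, for reasons not established. You could therefore confirm a ligand that is probably wrong. A zinc-bound cryo-EM structure, although it captures only one state, has D191 on the metal and D206 nearly 15 Å away. Labs' results are mixed, so check the pattern in your cells.

Make D206A, D206E, D206K and D206C, and spend the other two constructs on D191A and a mutant lacking the essential ligand H193, which reveals background inhibition. Confirm surface expression and uptake, then titrate zinc from submicromolar to millimolar alongside wild type. Compare one- and two-component fits, reporting both the high-affinity IC50 and the fraction inhibited through that site.

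If D206A is silent, don't let modest lysine or cysteine shifts overrule it. Some sites survive losing a ligand, so silence isn't decisive, but report the side chain as unnecessary for inhibition and the contact as doubtful. Before naming either aspartate, compare their mutants and measure their distances to zinc in the available structures.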